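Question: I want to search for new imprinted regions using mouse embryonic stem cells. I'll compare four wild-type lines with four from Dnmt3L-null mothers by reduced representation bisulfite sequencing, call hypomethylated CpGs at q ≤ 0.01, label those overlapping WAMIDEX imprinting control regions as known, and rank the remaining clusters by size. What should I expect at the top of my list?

Best answer: Your label "known" depends on one all-or-nothing criterion. When some true members of a class lack the chosen property, they are systematically filed as something else. Water testing has a good example: accept only blue-green colonies as Pseudomonas aeruginosa on one selective agar, and most real ones from wastewater are classed as background because they are brownish.

Overlap is your colour test. CpGs that belong to a familiar imprint but miss its listed coordinates will land in the other pile. Known loci will look less affected than they are, and some of your best discoveries may be pieces of them.

The catalogue can split or truncate the real differentially methylated region. Almost all the Zac1 signal can sit in a gap of about 350 bp, and Grb10's can run roughly 500 bp past the annotated end. Before labelling anything, plot all covered CpGs around each known region, including gaps and 1–2 kb flanks. Merge or extend where adjoining sites reproducibly show about 50% methylation in wild type and severe loss in mutants. Stop where that pattern or the coverage ends, and only then rank what remains.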